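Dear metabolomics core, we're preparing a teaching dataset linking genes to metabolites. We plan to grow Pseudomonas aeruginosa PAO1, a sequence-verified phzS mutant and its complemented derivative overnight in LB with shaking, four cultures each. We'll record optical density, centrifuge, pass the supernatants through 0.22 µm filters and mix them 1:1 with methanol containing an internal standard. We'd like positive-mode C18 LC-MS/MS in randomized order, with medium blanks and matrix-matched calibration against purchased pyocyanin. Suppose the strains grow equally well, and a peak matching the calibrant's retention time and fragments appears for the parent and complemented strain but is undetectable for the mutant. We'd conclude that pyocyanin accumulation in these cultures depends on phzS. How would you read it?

An absent peak could mean that pyocyanin never accumulated or that we lost it on the way to the detector. In the pathway, PhzM methylates phenazine-1-carboxylic acid, and PhzS converts that intermediate to pyocyanin. Without PhzS, material can remain as precursor or divert into other phenazines, including reddish products. The mutant might therefore still be coloured, but that would not confuse an assay based on retention time and fragments.

Could the mutant make pyocyanin and hide it? Dense cultures can reduce it to a colourless form, but that reoxidizes readily in air during filtration and mixing. Some could stay with the pellet or stick to the filter, and an internal standard added afterwards would not correct for either loss. However, the parent and complemented strain pass through the same steps and give a peak. We have no good reason to expect near-total loss only in the mutant, so this mainly limits absolute quantification.

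At the instrument, accumulated precursors might suppress ionization in mutant samples. Chromatographic separation and the internal standard make complete, unnoticed suppression unlikely. A related phenazine could share a mass or fragment, but matching both the calibrant's retention time and its fragmentation makes mistaken identity unlikely too. Medium blanks cover contributions from LB.

Biologically, equal growth argues against the mutant simply failing to reach the density at which production starts. Restoration by complementation argues against a second mutation or an effect on neighbouring genes. The claim is also suitably narrow, since it concerns accumulation in these cultures and does not assert a particular enzyme mechanism.

I would go ahead as planned and accept the proposed reading with high confidence. Given those results, pyocyanin accumulation under these conditions very likely depends on phzS. The remaining risk is that the mutant contains a trace below the detection limit, which would not overturn that conclusion.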